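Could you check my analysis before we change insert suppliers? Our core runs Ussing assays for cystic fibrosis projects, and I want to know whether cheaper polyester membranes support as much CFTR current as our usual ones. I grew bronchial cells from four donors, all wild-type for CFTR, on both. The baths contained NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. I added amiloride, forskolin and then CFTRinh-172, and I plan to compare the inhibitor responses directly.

Compare the inhibitor responses as you planned, using the recordings you already have.

Your saline has no phosphate, which would matter if you were measuring corrector-rescued F508del-CFTR. That current can fall severalfold without phosphate, making rescue look too small. Wild-type current is not detectably affected, however, and all four of your donors are wild-type. The buffer gives you no reason to repeat anything.

1. For each insert, subtract the plateau after CFTRinh-172 from the stimulated plateau just before it.
2. Divide by membrane area, checking each supplier's specification.
3. Average the replicates for each donor and membrane type.
4. Calculate I(new membrane)/I(usual membrane) within each donor, so that differences between people do not obscure the comparison.
5. Plot the four ratios with their geometric mean and confidence interval, and show transepithelial resistance alongside.

If the interval lies within the range your core considers acceptable and the epithelia remain tight, you can switch suppliers for these cultures. If it is too wide to decide, add donors.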